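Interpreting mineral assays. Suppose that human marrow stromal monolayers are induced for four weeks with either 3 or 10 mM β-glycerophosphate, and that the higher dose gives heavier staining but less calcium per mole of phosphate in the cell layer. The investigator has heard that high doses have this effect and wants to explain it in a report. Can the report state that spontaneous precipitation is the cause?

It can call precipitation the probable cause, since non-mineral phosphate in the extract could also contribute. It can say outright that 10 mM yields more mineral with a molar ratio below bone's 1.63, which stains miss, and that phosphate from β-glycerophosphate resets at every feed. Adding 3 mM sodium phosphate at pH 7.4 instead gives steadier exposure and a bone-like ratio. Findings vary among laboratories, so verify medium phosphate and the colorimetric ratio locally. Write "probably precipitation", and use sodium phosphate for the next cultures.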